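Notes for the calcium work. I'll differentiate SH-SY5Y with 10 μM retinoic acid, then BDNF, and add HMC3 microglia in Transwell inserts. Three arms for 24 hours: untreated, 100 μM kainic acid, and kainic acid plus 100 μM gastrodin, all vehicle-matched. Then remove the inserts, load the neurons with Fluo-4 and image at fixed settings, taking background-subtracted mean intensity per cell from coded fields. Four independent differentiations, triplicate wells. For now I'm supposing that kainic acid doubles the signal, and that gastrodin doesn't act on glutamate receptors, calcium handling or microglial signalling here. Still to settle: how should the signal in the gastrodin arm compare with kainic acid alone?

On your supposition, gastrodin has no route to the calcium signal through receptors, calcium handling or the microglia, so any difference would have to come from cell health or the measurement itself.

The first possibility I'd consider is toxicity at 100 μM. Damaged cells can load or retain Fluo-4 poorly, and losing the brightest, most stressed neurons could lower the mean and resemble protection. For that to matter, though, gastrodin would have to injure a substantial fraction of the cells within 24 hours. It is a small, very water-soluble phenolic glucoside with little tendency to disrupt membranes, and it is generally well tolerated in culture at this concentration. You are also measuring intensity per cell, so modest cell loss would not itself reduce the reading as it would in a whole-well measurement. I wouldn't expect toxicity to shift your result appreciably.

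The other possibility is interference with the dye, since Fluo-4 is not ratiometric and its brightness depends on loading as well as calcium. Gastrodin absorbs in the ultraviolet, well away from excitation near 490 nm and emission near 515 nm, so it should neither filter the light nor add fluorescence. There is also no good reason to expect it to alter ester cleavage or dye retention enough to matter, particularly once the treatment medium is exchanged for loading. Vehicle, insert removal and imaging settings are shared across the arms.

You should expect the gastrodin arm to look essentially the same as kainic acid alone. With untreated cells set to 1, both should be near 2, giving a ratio between them of about 1, with ordinary scatter among your four differentiations. A reproducible reduction would be a reason to revisit your supposition, but nothing in this design should produce one by itself.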